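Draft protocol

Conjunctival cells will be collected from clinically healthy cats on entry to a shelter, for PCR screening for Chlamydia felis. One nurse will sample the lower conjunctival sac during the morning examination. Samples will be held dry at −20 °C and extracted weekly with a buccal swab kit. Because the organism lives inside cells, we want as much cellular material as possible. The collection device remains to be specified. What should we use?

Comments

The open item invites us to rank tools by their roughness. But a collector's output depends on contact, detachment, retention and release together, and roughness mainly improves the second. The harshest tool can therefore deliver the least.

The tempting choice here is a cervical cytology brush, which would leave us with less cellular DNA to test. In healthy cats, a small flocked swab yields around five times as much host DNA. It probably sits better in the sac, and its fibres may keep and release cells better, though neither explanation is established. Better detection of infection would have to be shown separately in infected cats.

1. Specify a small flocked swab.
2. To validate it, sample cats with both swab and brush, randomising which eye gets which. Allow 28 cats to detect one cycle, assuming an SD of 1.8 for the differences.
3. Recruit extras, and exclude inflamed or infected animals from this comparison.
4. Put both devices through the intended storage and extraction, then run albumin qPCR in duplicate.
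5. Subtract swab Ct from brush Ct for each cat, check normality and apply a paired t-test. A positive mean difference favours the swab.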